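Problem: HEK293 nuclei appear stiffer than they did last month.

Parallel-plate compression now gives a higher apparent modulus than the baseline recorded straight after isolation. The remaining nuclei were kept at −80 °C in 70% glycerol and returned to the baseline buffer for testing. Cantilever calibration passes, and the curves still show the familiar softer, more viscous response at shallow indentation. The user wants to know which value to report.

Only the later nuclei went through glycerol storage. They can remain about a quarter narrower and a third shorter in the original buffer, even with familiar curve shapes. Smaller nuclei tend to read stiffer, possibly twofold here, although that figure is extrapolated.

Measure each nucleus's width and height, refit with those dimensions, and plot modulus against size at matched indentation and frequency. Check the storage effect using fresh and frozen portions of one isolation. Report the two values separately, and judge treatments only against controls stored the same way.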